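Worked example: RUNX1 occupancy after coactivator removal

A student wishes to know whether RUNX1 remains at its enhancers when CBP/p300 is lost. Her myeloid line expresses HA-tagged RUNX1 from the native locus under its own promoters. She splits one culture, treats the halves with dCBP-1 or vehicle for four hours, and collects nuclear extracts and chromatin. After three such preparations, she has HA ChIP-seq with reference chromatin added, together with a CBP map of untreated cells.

Degrader experiments need an extra precaution when the factor is made from a doxycycline-driven transgene. Its expression may climb during treatment and disguise weakened binding, so inducer doses must be adjusted if protein levels diverge. Here RUNX1 is endogenous. There is no inducible construct to respond and no inducer to adjust, and the standard paired comparison is appropriate.

The student should immunoblot her extracts to verify CBP/p300 depletion and check RUNX1 abundance, as is routine with any drug affecting transcription. She then normalises the libraries to the reference chromatin, defines a common set of regions, and estimates the change in signal across replicates. CBP-rich and CBP-poor regions are summarised separately, using signal strength because peak totals are a poor guide to occupancy.

With RUNX1 abundance steady, a selective decline at CBP-rich regions supports dependence on the coactivators. Preserved signal means that they are largely unnecessary for retention during the four-hour treatment. Any change in abundance must be reported and limits either reading. A catalytic inhibitor, with the same protein check, provides corroboration.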